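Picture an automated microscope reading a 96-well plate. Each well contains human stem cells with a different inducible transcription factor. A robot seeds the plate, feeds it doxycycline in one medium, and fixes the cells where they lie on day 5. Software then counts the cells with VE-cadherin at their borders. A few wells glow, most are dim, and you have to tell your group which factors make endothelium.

Most people would sort the wells by signal and discard the dim ones. But dimness can come from the culture. ETV2 may convert only a third of cells in LaSR basal and nearly all in plain DMEM/F12. Replating can boost SOX17 around tenfold, though we know that mainly from one line. So before ranking, run both those media and mTeSR, with two plates apiece. Leave one untouched. On day 2, dissociate the other and reseed at about 18,000 cells/cm², continuing doxycycline. Then judge each factor across all six plates.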